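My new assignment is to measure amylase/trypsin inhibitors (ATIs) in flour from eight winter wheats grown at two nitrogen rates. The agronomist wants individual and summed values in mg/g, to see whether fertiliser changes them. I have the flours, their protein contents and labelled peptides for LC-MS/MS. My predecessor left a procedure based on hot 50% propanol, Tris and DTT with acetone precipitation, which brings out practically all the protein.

My instinct is that dissolving the gluten should release the most ATI. But ATIs dissolve in salt solutions and account for just a few percent of the protein, so I could lose a good share without noticing it in the yield.

I should actually expect a higher sum from plain ammonium bicarbonate. The inherited procedure tends to fall short on 0.19, 0.53 and WASI, while CM2, CM16 and CM17 come out about the same. If nitrogen shifts that mixture, the error shifts too, so I cannot apply one correction factor. My labelled peptides will handle ion suppression, but they cannot account for protein that never reaches the digest.

I will therefore treat every sample this way.

1. I will extract 50 mg flour with 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, for 30 minutes at room temperature, then repeat on the residue.
2. I will combine the supernatants and dry them under vacuum.
3. After redissolving in equal volumes of Tris (pH 8.5) and 1-propanol, I will add the labelled peptides, reduce, alkylate, dry and digest with trypsin overnight.
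4. I will inspect peptide assignments myself, since the databases are redundant. With absolute calibration, 0.19 is the moles of peptides shared with 0.53 minus the moles of a 0.53-specific peptide.
5. For mg/g, I will multiply nanomoles in the whole extract by kDa and divide by 50. I will also report ATI per total protein, because nitrogen affects protein content.

The bicarbonate advantage has not appeared in every lab, and its recovery may be incomplete. Before committing, I will take flours from both nitrogen rates through both procedures in replicate, watching the dimeric inhibitors especially. Any gap could arise in solubilisation, precipitation or digestion, so I will also assay the acetone supernatant and re-extract the residue.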